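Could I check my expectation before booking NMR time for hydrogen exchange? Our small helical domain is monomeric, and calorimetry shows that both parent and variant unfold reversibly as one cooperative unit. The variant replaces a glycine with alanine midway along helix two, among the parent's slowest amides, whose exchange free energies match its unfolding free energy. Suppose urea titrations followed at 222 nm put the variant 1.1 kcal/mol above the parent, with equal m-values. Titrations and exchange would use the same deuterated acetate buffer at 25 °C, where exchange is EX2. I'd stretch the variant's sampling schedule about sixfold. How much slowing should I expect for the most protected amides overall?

Under EX2, the observed rate is the intrinsic chemical rate multiplied by the opening equilibrium constant. For amides that exchange only through global unfolding, an extra 1.1 kcal/mol at 25 °C, where RT is 0.592 kcal/mol, predicts slowing by exp(1.1/0.592), or about 6.4.

Much less slowing would require an exchange route that escapes the stabilisation. One candidate is a partly unfolded state that keeps helix two intact, so that alanine stabilises the open and closed forms equally. However, the substitution lies among the slowest amides, and their exchange free energies match global unfolding, so the opening that exposes them should also disrupt this site. Calorimetry cannot exclude rare intermediates, and a previously hidden local opening could cap the gain at individual residues, but nothing suggests that one would take over the whole core after such a modest change.

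Alternatively, alanine could encourage residual helix in the unfolded state, adding protection that the titration misses. The parent shows no such excess protection, equal m-values argue against a large change in that state, and one substitution is unlikely to create a strongly protective isolated helix. Using the same deuterated buffer and temperature also removes any isotope or solvent mismatch between the measurements.

The substitution does alter intrinsic exchange at the replaced residue and the following amide, so those two need rates calculated for the variant sequence. That local effect leaves the overall prediction intact.

Expect, with good confidence, roughly sixfold slowing of the most protected amides as a group. An illustrative uncertainty of 0.2 kcal/mol would span about 4.5 to 9 times. The sixfold longer schedule is a sound basis for the booking.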